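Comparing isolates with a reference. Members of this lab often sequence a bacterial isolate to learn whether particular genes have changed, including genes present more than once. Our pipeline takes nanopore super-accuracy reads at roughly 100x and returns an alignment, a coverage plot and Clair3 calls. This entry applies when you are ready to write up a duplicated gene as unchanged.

Most people look for an empty variant list and steady coverage. Both can occur despite real SNPs, because long, variant-rich copies can swap reads and produce mixtures that go uncalled.

1. Align the reference against itself with `nucmer --maxmatch --nosimplify`, ignoring trivial self-matches. This shows where reads could stray.
2. Tally called and uncalled differences per 100 bp. Most repeats behave well, so prioritise those above background.
3. Read the allele fractions in all copies. Mixing beyond single-copy noise exposes what coverage conceals.
4. Run Medaka with the appropriate basecaller model, since most other callers tend to fail alongside Clair3. Its benefit rests on little evidence, so confirm it below.
5. Above all, rebuild each copy from reads that continue well into unique flanks, or from a spanning de novo assembly. Flanks establish origin. Count those reads and check that they agree, since lingering mixtures may mean extra copies or an impure culture.
6. Claim identity only if that rebuilt sequence matches. Without such support, enter "unresolved" so nobody mistakes silence for confirmation.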